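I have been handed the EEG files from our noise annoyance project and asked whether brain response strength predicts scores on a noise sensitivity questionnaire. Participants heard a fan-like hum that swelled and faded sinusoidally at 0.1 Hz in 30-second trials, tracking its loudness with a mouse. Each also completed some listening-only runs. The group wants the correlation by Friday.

A quick correlation using summed harmonics could mistake differences in mouse tracking for differences in hearing. Rating can add peaks at 0.2 and 0.3 Hz while scarcely touching 0.1 Hz. I'll use the fundamental, compare run types at each frequency, and accept harmonics only if they persist in listening-only runs, estimating them there.

Repeated brief responses to each swell could also fake an oscillation. After checking the waveforms and confirming a high-pass of 0.02 Hz or lower, I'll replace every trial s0 with s0 − s1 + s2. Here s1 is its 0.5-second moving mean, and s2 is s1 after a 2-second median filter and a Gaussian (1-second full width at half maximum).

My score will be trial-averaged log power around Cz at 0.1 Hz, minus the mean at 0.067 and 0.133 Hz.

Nothing may remain. Unless scores exceed zero across participants and phase coherence beats a random-phase null, Friday's answer is that there is no reliable response to correlate. Even if both pass, the evidence is slim, and I can't call this a validated measure of hearing sensitivity.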